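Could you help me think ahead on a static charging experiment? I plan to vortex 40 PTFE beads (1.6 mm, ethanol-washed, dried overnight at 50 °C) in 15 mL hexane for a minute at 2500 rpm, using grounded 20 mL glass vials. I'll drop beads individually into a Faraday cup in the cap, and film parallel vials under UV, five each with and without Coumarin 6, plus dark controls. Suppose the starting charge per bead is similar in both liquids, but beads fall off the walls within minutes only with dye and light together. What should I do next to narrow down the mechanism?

Your starting charges could include some from hexane carried into the cup, but the amounts argue against it mattering. A bead brings roughly a microlitre, which would hold around a picocoulomb even if strongly charged. Holding a 5 mg bead against the wall probably takes tens to hundreds of picocoulombs. Carryover also wouldn't explain detachment in separate vials.

Absorbed light could warm the dye solution, but gentle convection is unlikely to dislodge beads this heavy. The likeliest reading is that excited dye promotes discharge, although falling alone cannot distinguish that from screening or neutralization of the wall.

I would therefore next measure bead charge against illumination time in all four conditions, including beads still attached. A decline before detachment, only with dye and light, would tie falling to discharge. Then illuminate dye solution alone and add it to charged beads in the dark, alongside unilluminated solution. Activity would implicate a lasting photoproduct, while none would favour an excited state or short-lived carrier. Finally, rinse dye-exposed beads, recharge them in clean hexane and illuminate them to see whether adsorbed dye suffices. If dissolved dye is needed, measure the solution's photoconductivity to help separate neutralization by mobile ions from transfer at the bead surface.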